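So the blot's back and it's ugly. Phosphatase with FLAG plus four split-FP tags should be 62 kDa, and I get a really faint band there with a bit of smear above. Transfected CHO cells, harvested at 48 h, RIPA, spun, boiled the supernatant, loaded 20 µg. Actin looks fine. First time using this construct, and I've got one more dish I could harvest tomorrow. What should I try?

My first bet is aggregation, with protein lost in the pellet or smeared by boiling. Poor expression is next, then ubiquitination and degradation.

Split tomorrow's cells before lysis. Put half directly into 2% SDS buffer and sonicate. Process half in RIPA with protease inhibitors, keeping the pellet and dissolving it in SDS. Add fresh DTT, heat at 70°C for ten minutes, and blot equal cell equivalents, plus a boiled aliquot, untransfected lysate and a known FLAG positive.

Signal in the pellet means you should switch to SDS lysis, while smearing only after boiling means gentler heating. If everything is faint, check transfection efficiency and sequence the plasmid. Next transfection, harvest at 24 hours, with and without 10 µM MG132 for the last four, to test degradation. If it stays insoluble or unstable, use fewer repeats. If yours are native mNeonGreen3A strands, which may stick together, you could also replace each final Asp-Met-Met with one or two aspartates and recheck the pellet.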